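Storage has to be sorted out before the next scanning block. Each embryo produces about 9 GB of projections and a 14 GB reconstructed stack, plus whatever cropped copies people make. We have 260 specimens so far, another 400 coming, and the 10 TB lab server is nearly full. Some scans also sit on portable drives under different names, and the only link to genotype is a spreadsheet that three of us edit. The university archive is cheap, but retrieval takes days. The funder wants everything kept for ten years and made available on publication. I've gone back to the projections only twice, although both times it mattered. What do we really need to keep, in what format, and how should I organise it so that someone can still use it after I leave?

Keep the projections and one reconstruction per embryo in the university archive, with only cropped working volumes on the server. All 660 specimens come to about 15 TB, including 6 TB of projections. Those are irreplaceable, and you need them rarely enough that slow retrieval is fine.

Archive lossless TIFFs with scanner logs, calibration images and reconstruction settings. Use compressed NRRD for working volumes and segmentations, since it preserves voxel size, and CSV for landmarks. Personal crops can go once their coordinates and any analyses are saved.

Give each embryo a permanent ID for its folder and filenames, leaving genotype out because it may be corrected. Replace the spreadsheet with one versioned table with a single owner, recording ID, litter, stage, genotype, preparation, voxel size, old filenames and location. Archive a CSV export and README with every batch.

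Start by copying in the portable drives, using checksums to identify duplicates. Confirm that the archive holds two independent copies, and test a restore before deleting anything. Moving the existing scans should free up to 6 TB.

For publication, deposit in MorphoSource, the BioImage Archive or, for craniofacial work, FaceBase, asking about size limits early. Finally, make your PI the archive owner and have a colleague find and open one specimen using only the README.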